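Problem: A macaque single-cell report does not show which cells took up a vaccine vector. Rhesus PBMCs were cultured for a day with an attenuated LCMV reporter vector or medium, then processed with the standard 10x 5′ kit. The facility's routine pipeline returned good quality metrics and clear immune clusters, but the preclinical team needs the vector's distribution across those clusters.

Add the NP, GP, L, Z and reporter coding sequences to the rhesus reference as genes, and realign all samples. Host-only pipelines leave these reads uncounted. Do not discard the libraries because LCMV RNA is not polyadenylated, since unmodified oligo-dT still recovers it, typically in about a third of human monocytes after a day. Performance in macaques is unestablished, so pilot one exposed and mock pair, counting cells with any vector gene per cluster and checking empty droplets for background. Turn to custom primers only if signal stays weak while reporter cytometry shows infection.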